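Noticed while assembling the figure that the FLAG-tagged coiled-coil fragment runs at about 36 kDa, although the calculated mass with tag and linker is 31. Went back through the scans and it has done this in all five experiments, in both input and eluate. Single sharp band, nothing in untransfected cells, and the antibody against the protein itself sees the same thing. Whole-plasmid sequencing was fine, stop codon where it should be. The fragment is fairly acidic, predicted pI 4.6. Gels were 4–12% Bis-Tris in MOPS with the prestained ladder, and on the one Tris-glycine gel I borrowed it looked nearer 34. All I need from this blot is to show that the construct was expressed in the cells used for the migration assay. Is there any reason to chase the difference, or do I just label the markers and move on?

Label the markers and move on. Acidic proteins and coiled coils often run a few kDa high, and the FLAG tag adds more negative charge. Prestained markers also migrate differently between buffer systems, which fits the shift on Tris-glycine. With correct sequencing, blank untransfected cells and two antibodies seeing the same sharp band, you have good evidence of expression.

Just use the ladder values specified for Bis-Tris with MOPS, and add to the legend: "The FLAG-tagged fragment (calculated mass 31 kDa) migrates at approximately 36 kDa."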